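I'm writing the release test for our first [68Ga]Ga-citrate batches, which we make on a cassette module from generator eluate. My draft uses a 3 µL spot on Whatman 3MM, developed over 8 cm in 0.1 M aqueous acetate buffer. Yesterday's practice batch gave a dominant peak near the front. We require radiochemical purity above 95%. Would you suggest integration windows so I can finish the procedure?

No windows will fix the risk here: on that paper, free gallium can run at both Rf 0.2 and 0.95, the latter overlapping your product, so a failing batch could pass. Substitute iTLC-SG, where acetate gives approximately 0.1 for free gallium and 0.9 for product. Labs disagree on this behaviour, so require your own eluate control to show only a near-origin peak. Then divide at Rf 0.5 and report 100 × product counts / total counts, correcting for background and decay. Check colloid as the origin fraction on a second iTLC-SG strip in acid-citrate-dextrose.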